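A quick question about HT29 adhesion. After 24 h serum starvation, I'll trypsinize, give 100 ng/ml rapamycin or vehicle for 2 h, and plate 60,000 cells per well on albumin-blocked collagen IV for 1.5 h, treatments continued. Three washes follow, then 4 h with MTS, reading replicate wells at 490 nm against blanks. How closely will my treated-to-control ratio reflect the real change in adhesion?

Your signal depends on how many cells reach the well, how many stay through the washes, and how much formazan each makes. Losses from trypsinization and handling should be shared by both arms if you split one suspension and mix it well before plating. The washes then remove unattached cells, as intended, and MTS formazan stays dissolved in the well, so no product is discarded.

Could rapamycin kill cells and mimic poor adhesion? A false 20% drop would require about a fifth of the treated cells to die. At roughly 110 nM, rapamycin is mainly cytostatic, and 3.5 hours of treatment, or 7.5 hours to the reading, is very unlikely to do that. There is also little time for starved cells to diverge in number. Its action will persist after washing and could lower MTS reduction per cell, but over this interval in already starved cells I would expect a small effect, roughly 10% or less.

Your ratio should therefore track the real change in wash-resistant adhesion reasonably closely, provided the blank-subtracted absorbance is in the linear range. If the difference is only around 10%, normalize each arm to its own unwashed wells before interpreting it. A substantial drop can be read as reduced adhesion.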